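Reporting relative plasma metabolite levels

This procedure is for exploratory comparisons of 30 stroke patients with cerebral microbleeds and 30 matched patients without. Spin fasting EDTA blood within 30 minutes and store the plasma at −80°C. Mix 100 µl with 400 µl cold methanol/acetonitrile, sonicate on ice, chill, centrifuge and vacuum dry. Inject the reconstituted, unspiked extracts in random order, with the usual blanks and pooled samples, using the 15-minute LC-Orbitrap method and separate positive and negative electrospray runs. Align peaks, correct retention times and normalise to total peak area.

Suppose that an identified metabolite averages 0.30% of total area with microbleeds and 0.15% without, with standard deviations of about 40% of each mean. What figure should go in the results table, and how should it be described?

The ratio of means is 0.30/0.15, or 2.0. With 40% variation and 30 patients per group, its standard error is roughly 10%. Total-area normalisation measures a share of the signal, but creating this difference through the denominator alone would require total signal to halve in the microbleed group. That is implausible for matched, identically processed fasting plasma injected in random order. Spiked standards are unnecessary for this relative comparison.

Enter **a fold change of 2.0 (approximate 95% confidence interval 1.6 to 2.5)**, described as twofold higher relative plasma abundance in patients with microbleeds, based on peak area normalised to total signal.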